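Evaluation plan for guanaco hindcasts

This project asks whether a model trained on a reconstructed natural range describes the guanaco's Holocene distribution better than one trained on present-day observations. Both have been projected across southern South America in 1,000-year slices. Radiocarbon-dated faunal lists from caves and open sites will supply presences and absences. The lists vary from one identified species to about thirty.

After confirming that the reconstructed range did not use our fossils, we will set thresholds from modern data and enter each record in all slices its dates overlap.

Every site will be scored first. Minimum richness will then increase singly to ten, or until presences or absences become scarce, with counts and prevalence tabulated. The purpose is to learn whether the preferred model depends on the cutoff.

Although excluding poor sites should remove some false absences, we anticipate lower specificity, true skill statistic (TSS) and AUC, with higher sensitivity and precision. The surviving sites, including those without guanaco, may fall disproportionately in predicted habitat. Because this has little testing behind it, we will compare the predicted-suitable percentages of rich and poor sites within each class.

Models will be compared at matching cutoffs on sensitivity, a/(a+c), Sørensen, 2a/(2a+b+c), and F2, 5a/(5a+b+4c), where a, b and c are true positives, false positives and false negatives. Overprediction will be judged from modern fit, fossil TSS and AUC, and a map predicting guanaco everywhere. Declining AUC alone will not disqualify a model.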